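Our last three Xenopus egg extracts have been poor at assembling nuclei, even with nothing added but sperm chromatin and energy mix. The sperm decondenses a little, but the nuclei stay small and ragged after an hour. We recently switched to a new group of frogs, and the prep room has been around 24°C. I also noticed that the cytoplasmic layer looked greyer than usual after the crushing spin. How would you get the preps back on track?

Poor egg quality, made worse by the warm room, is my best bet. Grey cytoplasm suggests pigment and yolk carryover, often from deteriorating eggs. Keep frogs and egg buffers at 16 to 18°C, process clutches separately and promptly, and reject stringy batches or those with more than about 5 to 10% white or puffy eggs. Dejelly in fresh 2% cysteine, pH 7.8, for about five minutes, removing bad eggs throughout.

Next, suspect the frogs themselves. New arrivals need several weeks to settle and about three months between ovulations. The quickest test is to prep eggs from new and established frogs side by side, keeping both cool. If both work, temperature was probably responsible. If only the new group fails, rest them and use established animals.

If both fail, check the spin and reagents. Pack the eggs, remove all excess buffer, and crush at about 10,000 g for 15 minutes at 4°C in a swinging-bucket rotor, with protease inhibitors and cytochalasin B. Withdraw the cytoplasm slowly by side puncture and respin if it's grey. Make fresh energy mix and test your sperm in a known good extract.

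Also confirm that the extract is in interphase. CSF extract needs about 0.4 mM calcium, and 100 µg/ml cycloheximide prevents a return to mitosis. Before committing a prep to experiments, look for round nuclei within 30 to 45 minutes using 1,000 sperm per µl.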